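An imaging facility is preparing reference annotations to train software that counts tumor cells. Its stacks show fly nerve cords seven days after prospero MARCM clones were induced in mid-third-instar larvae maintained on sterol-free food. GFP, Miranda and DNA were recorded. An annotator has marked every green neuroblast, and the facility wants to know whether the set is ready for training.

**1. What would software trained on these annotations get wrong?**

It would learn to reject real tumor cells. By this stage the mutant neuroblasts resemble quiescent cells, and many have Miranda but no detectable GFP. The program could match the annotator perfectly and still report that a persisting tumor had shrunk.

**2. How should the annotations be redone?**

Switch off GFP and mark every cell in each continuous three-dimensional mass of excess Miranda-positive cells, using DNA to separate neighbors. Include nuclear Miranda and masses with no green cells. Omit lone neuroblasts at the positions they occupy in controls of equal age and diet. This definition has no independent lineage confirmation, so test that it finds nothing in uninduced tissue and agrees with GFP in young clones.

**3. Could the facility simply multiply the old counts by a constant?**

No. The labelled share, calculated as green cluster neuroblasts over all cluster neuroblasts, can vary with age and condition and must be measured for each. Multiplication also cannot recover a wholly unlabelled tumor.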